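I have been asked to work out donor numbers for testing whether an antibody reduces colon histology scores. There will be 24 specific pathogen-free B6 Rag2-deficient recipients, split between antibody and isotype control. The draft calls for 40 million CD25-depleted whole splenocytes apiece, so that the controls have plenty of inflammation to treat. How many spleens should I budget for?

The natural first move is to multiply 24 by 40 million and divide by our yield per spleen. But I would be ordering mice for an experiment with nothing to treat. That dose keeps colons normal in these recipients, so even an excellent antibody would look useless.

What matters is the absolute content of each injection. Forty million supplies around 6 million conventional CD4 cells, and a pool that large protects when B cells and residual CD25−Foxp3+ Tregs come with it. Half as much of the identical suspension gives severe colitis.

So my calculation is 24 × 20 million, or 480 million cells after depletion. I will divide that by our usual post-depletion yield per spleen and round up for handling losses. If anyone insists on more T cells, the B cells must come out first.

The schedule also needs attention, because most untreated recipients would die in four to five weeks. I will specify close monitoring, humane endpoints and blinded histology by day 28, and order donors for 20 million intravenous cells per mouse.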